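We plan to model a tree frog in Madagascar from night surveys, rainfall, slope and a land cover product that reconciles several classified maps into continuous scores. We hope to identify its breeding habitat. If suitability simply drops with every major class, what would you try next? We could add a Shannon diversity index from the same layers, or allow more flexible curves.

Both options would reuse a measure that reflects more than you mean it to. Such measures reward cases rich in the unintended ingredient, however carefully you analyse them. Software that predicts protein interactions can look excellent at finding partners merely by nominating proteins that bind themselves, which are much safer bets.

Your equivalent of those easy bets is the pixel on which the maps disagree. Its score is shared among classes, so it looks like a varied landscape even if it is uniform. If the frog occupies such pixels, I would suspect that uncertainty is driving the declines. The Shannon index rises with disagreement too, and would appear to confirm a taste for mosaics.

The values combine real cover with agreement among sources, so your next step should be a certainty map. Take the largest land class value in each pixel, with open water removed, and see whether suitable sites and presences fall low relative to the background. If they do, leave avoidance and edge habitat unclaimed. Use vegetation plots or independent, finer imagery to decide among true mosaics, vegetation that fits no class and mapping errors.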